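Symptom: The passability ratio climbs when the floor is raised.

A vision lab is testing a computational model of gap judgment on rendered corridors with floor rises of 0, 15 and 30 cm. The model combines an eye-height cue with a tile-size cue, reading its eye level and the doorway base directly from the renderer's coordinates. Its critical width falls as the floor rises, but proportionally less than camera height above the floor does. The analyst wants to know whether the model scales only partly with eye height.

Action: The natural first move is to divide critical width by camera height minus floor rise and read an increasing ratio as incomplete scaling. That is correct here.

This reading becomes unsafe when people view a displayed scene. Their sense of eye level can depart from the vanishing point and drift upward with the floor, so their eye height has to be measured in each scene. This model takes its eye level and doorway base from the renderer, so its eye height equals the geometric value by construction.

Compute G = camera height − floor rise for all three corridors, and tabulate critical width A divided by G. For each raised floor, divide the proportional change in A by the proportional change in G, using the unraised corridor as the baseline. A result of one indicates full scaling, and zero indicates none. If the model's responses are noisy, repeat the runs to obtain confidence intervals.

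Report a value clearly between zero and one as partial scaling. To see whether the tile cue is responsible, disable it and rerun.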